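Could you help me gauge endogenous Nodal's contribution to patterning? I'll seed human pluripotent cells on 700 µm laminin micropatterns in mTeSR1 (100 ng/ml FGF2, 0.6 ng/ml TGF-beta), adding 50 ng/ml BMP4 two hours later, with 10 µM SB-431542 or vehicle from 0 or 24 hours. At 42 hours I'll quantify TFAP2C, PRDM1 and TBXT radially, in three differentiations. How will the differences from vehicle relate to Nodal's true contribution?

SB-431542 inhibits ALK4, ALK5 and ALK7, so it shuts off SMAD2/3 signalling from Nodal, Activin and TGF-beta alike. Your vehicle colonies receive both their own Nodal and the medium's TGF-beta, and the inhibitor removes both.

That second input is not negligible. A concentration of 0.6 ng/ml is roughly 25 pM, an active dose, and it is in mTeSR1 precisely to sustain SMAD2/3 signalling. Dense colonies restrict access to their basolateral receptors, but the edge remains responsive, and that is near where your germ cell markers appear. Cells are also likely to be more accessible soon after seeding.

The differences from vehicle will therefore measure total dependence on these receptors and will tend to overstate Nodal's contribution. Expect inhibition from 0 hours to strongly reduce TBXT and the TFAP2C/PRDM1 double-positive cells, while TFAP2C alone may persist or expand in amnion-like cells. This arm is the most confounded, because Nodal takes time to rise through the BMP4 and WNT cascade, and the medium supplies much of the early signal. Inhibition from 24 hours should have a milder effect that is more attributable to Nodal, although it misses anything Nodal has already done. Nodal may well account for most of the loss, but these comparisons cannot tell you its share, and three differentiations will reproduce the same bias.

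To separate the two, compare NODAL-knockout cells with their parental line in the same medium, with and without SB-431542. The knockout gives Nodal's contribution, and any further inhibitor effect reveals the other ligands. A quicker option is to add a TGF-beta-neutralising antibody along with BMP4. If the pattern is unchanged despite effective neutralisation, you can reasonably attribute the inhibitor's effect to the cells' own Nodal or related ligands.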